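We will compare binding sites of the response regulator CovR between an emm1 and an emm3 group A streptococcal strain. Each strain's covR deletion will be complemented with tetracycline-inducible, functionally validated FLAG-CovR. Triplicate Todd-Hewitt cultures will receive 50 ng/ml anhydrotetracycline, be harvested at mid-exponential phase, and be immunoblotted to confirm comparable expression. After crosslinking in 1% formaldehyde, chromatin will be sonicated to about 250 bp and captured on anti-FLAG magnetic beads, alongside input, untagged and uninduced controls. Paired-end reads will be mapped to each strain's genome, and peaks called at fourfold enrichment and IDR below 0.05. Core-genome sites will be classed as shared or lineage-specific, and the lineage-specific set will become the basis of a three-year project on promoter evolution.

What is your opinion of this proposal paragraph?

The proposed project depends on lineage-specific peaks reflecting differences in promoter DNA, so the question is what else could produce them.

Streptococcal surface proteins can bind immunoglobulins and might give strain-dependent background on the beads, but the untagged controls should expose this. Inducible expression could drive CovR onto weak sites, although matched protein levels make that less troubling for a comparison. Differences in prophage content and mapping are largely handled by using each strain's own genome and restricting classification to the core. Functional validation reasonably answers concerns about the tag.

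The more serious issue is that equal CovR abundance does not mean equal activity. Phosphorylation promotes CovR dimerisation and DNA binding, and some promoters depend on it much more than others. It is controlled by CovS together with the accessory protein RocA. Strains of the emm3 lineage characteristically carry a truncating mutation in rocA, which lowers the phosphorylated fraction of CovR, whereas emm1 strains normally have intact RocA. Complementing the covR deletions leaves this difference in place, and an ordinary immunoblot will not show it.

Consequently, a phosphorylation-sensitive site could exceed fourfold enrichment in emm1 and fall short in emm3 even with an identical sequence, though findings on such an effect are mixed across laboratories. That difference would be reproducible, pass the IDR filter and survive all the listed controls. It would be a real difference in occupancy, but much of the lineage-specific set could trace to one upstream mutation and offer little basis for studying promoter evolution.

The paragraph should therefore be revised in two ways. Add an emm3 derivative with rocA repaired to the ChIP comparison, and use Phos-tag immunoblots at harvest to confirm that its CovR phosphorylation matches that of emm1. Only sites that still differ under those matched conditions should become candidates for the three-year project. It is very likely that the original strains differ in CovR phosphorylation. How many peaks this would shift is uncertain, but the risk of a misleading starting set is substantial.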